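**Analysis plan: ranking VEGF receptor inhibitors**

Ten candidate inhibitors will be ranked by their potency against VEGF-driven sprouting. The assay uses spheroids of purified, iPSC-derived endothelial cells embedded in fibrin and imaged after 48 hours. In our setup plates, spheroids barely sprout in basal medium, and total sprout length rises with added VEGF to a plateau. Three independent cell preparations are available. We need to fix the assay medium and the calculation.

A hasty ranking by raw sprout length would confuse differences between cell preparations with potency, and could reward a compound that merely kills cells. Plate controls and a viability stain address these risks.

A single medium can also mislead when pluripotent spheroids generate endothelial and mural cells together. Those cultures build networks without supplements, so compounds need testing both with and without added factors. Our cells are purified endothelium, and their sprouting depends on added VEGF. There is no basal network to screen, so we will use one VEGF concentration as usual.

1. We will fit the setup titration and select a concentration on its rising portion that clearly separates stimulated from unstimulated wells. That concentration will remain fixed.
2. Each plate will carry VEGF plus vehicle, basal medium plus vehicle, and VEGF plus a reference inhibitor. The basal wells define background.
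3. Every candidate will be tested in a dilution series in all three preparations, with spheroid size and solvent concentration held constant and well positions randomized.
4. At 48 hours, an analyst blinded to treatment will measure total sprout length per spheroid and average it within each well.
5. We will calculate percent inhibition as 100 × (V − T)/(V − B), where V, T and B are the mean lengths for VEGF plus vehicle, treated and basal wells on that plate.
6. Concentrations that cause substantial cell death beyond that in basal wells will be flagged.
7. We will fit a concentration-response curve for each preparation and rank candidates by geometric mean IC50, with confidence intervals. Candidates that never reach half inhibition will be reported as exceeding the highest concentration tested.

The ranking will apply to VEGF-driven endothelial sprouting at the selected concentration.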